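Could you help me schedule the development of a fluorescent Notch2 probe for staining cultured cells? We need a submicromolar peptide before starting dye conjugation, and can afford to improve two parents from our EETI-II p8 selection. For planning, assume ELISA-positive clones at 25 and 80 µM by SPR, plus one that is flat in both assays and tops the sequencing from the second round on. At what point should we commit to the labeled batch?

The usual schedule would give both slots to the ELISA positives, but that could exclude a parent capable of delivering your probe. An early, dominant clone in this system can fail both assays and still mature below micromolar affinity. With only one such instance known, keep the 25 µM hit in the first slot.

Assign the second by panning equal inputs of the dominant clone and unmodified scaffold phage once, with and without Notch2. Titer the eluates unamplified. If the clone's recovery is Notch2-dependent and higher than the scaffold's, it gets the slot. If not, use the 80 µM hit.

Next, schedule an NNK scan of each parent's non-cysteine positions. Let that guide p8 libraries that fully randomize the untouched loops separately and softly randomize the original ones. After panning, shift about ten leaders to monovalent p3, then diversify and pan those exceeding twice BSA background in ELISA.

Allow for several unlabeled, folded peptides per lineage, as most will stay micromolar. Commit to the labeled batch when one measures submicromolar by SPR.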